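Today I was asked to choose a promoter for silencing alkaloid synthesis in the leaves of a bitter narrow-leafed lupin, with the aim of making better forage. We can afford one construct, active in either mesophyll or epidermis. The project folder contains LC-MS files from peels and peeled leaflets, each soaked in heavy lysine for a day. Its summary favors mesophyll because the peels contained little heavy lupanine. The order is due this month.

My choice depends on knowing the producing tissue, and these files cannot establish it. Soaked lupin peels lose nearly all their alkaloids within hours, even though epidermis can be a major source. I could end up silencing the wrong cells. I will first compare ordinary lupanine in the soaked peels with that in fresh ones.

Before ordering, I need leaves labeled while still whole. I will supply 5 mM ¹³C₆,¹⁵N₂-L-lysine through their petioles, run unlabeled controls, and sample in triplicate at 0, 6, 10, 18 and 24 hours. Peeling and freezing will happen at sampling. I am looking for an early lead in both heavy lupanine per milligram and its share of total lupanine, without a matching excess of heavy lysine. The peeled leaflet still has its upper epidermis, so I will scrape frozen mesophyll for a cleaner comparison.

Quick transport could still fool me, so I also want qPCR for lysine decarboxylase and copper amine oxidase in fresh fractions. I expect epidermis, but evidence across cultivars is thin. I will order once labeling and expression agree.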